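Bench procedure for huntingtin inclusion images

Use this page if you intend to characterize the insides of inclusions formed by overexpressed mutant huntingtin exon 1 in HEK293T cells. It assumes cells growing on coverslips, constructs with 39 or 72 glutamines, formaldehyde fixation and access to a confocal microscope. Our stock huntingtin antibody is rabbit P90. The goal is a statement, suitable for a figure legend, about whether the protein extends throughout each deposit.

1. Pair P90 with mouse PHP9. In this preparation, at both glutamine lengths, PHP9 fills inclusions that P90 shows as rings, so P90 alone gives a false impression of emptiness. Do not substitute PHP1, which also gives rings.
2. Fix for 10 minutes in 3.7% formaldehyde, without epitope retrieval. Include untransfected cells to reveal background.
3. Block for 1 hour in 1% bovine serum albumin, 5% donkey serum and 0.1% Triton X-100.
4. Incubate overnight at 4 °C with 0.5 μg/ml P90 and 3–4 μg/ml PHP9. Both are needed because PHP9 labels diffuse protein poorly and seems to miss some inclusions.
5. Wash, then add species-specific secondaries at 1:400 for 2 hours at room temperature.
6. Image both channels through inclusion centers, since a glancing section can make a ring look solid.
7. If both channels show rings, or PHP9 is faint, leave the core uninterpreted and try another clone or epitope retrieval.
8. If PHP9 fills the P90 ring, report antibody-dependent staining of a core that contains huntingtin and admits at least one antibody.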